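Four weeks after a single dose, a morpholino can still be gaining effect in lab-grown retina. These molecules make cells skip a piece of RNA, and in flat cultures they peak within days. Possibly they enter thick tissue slowly. Harvesting on the flat-culture schedule, I would throw out a useful one.

My other reading was on rat brain slices, whose synapses can be weakened by slow stimulation only some hours after cutting. Old tissue takes longer, perhaps because of changes in resting calcium, so it looks deficient at four hours and nearly normal at six.

The biology is unrelated, but both times a timetable suited to quick responders makes a slow one look incapable. Now for my own job.

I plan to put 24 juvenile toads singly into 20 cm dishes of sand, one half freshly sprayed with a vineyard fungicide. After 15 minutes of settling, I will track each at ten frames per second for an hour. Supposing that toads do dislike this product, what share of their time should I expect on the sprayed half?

I too am stopping the clock without knowing how fast my subjects respond, and until a slow response arrives it looks like none. My hour corresponds to the early harvest, and a toad that hasn't yet moved to the old slice. Avoidance may also depend on where it finally rests. So I could well get about 50% and wrongly call the toads indifferent.

The reading can't give me the size of the error, but in toads a product that scores near half in the first hour can score a quarter or less over a day. A short null would be inconclusive, and its confidence interval would put no limit on later avoidance. Duration matters far more than frame rate. I'll record for 24 hours, with infrared at night, and score one position every 15 minutes. Then I'll confirm that each toad visited both halves, plot cumulative occupancy, and run longer if it is still drifting.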